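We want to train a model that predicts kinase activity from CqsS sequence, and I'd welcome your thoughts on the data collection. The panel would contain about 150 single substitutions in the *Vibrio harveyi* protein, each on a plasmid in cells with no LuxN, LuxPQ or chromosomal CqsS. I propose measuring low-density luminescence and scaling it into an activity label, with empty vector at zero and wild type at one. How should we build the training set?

That scale would teach your model that some badly weakened kinases are normal. H324A and S374A would score one, since they repress fully from plasmids, yet their autophosphorylation bands are far fainter than wild type's.

Purify your normal-scoring variants, incubate matched amounts with [γ-32P]ATP, and compare them with wild type on duplicate gels. Label consistently faint ones "impaired in vitro," treating this as a category because bands alone are not rates.

Store repression and autophosphorylation separately. Wherever a dark variant lacks a direct assay, leave its kinase activity label blank.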